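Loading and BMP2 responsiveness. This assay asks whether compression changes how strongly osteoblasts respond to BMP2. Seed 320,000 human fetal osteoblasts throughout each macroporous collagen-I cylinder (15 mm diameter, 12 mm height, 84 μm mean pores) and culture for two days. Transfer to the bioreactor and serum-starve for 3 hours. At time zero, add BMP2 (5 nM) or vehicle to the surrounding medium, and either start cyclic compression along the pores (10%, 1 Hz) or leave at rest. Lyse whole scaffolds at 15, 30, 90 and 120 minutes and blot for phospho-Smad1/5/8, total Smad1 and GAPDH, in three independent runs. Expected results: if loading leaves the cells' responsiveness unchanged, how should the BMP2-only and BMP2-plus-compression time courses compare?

The compressed scaffolds should show an earlier, stronger phospho-Smad signal even if responsiveness is unchanged. The resting scaffolds will probably still lag at 120 minutes.

The difference comes from delivery. At rest, BMP2 enters mainly by diffusion. At roughly 100 μm²/s, it travels about 0.4 mm in 15 minutes and a little over 1 mm in two hours, and binding to collagen slows it further. The centre is 6 mm from the nearest surface, so much of the population sees little ligand during the assay. Compression pumps medium through the open pores every second, carrying BMP2 to many more cells. Whole-scaffold lysates average exposed and unexposed cells, and neither total Smad1 nor GAPDH corrects for that.

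To test responsiveness, first equalise exposure, using scaffolds about 1 mm thick or perfusing both groups, and check penetration with labelled BMP2. Alternatively, compress first and then add BMP2 to both groups at rest. As designed, a higher curve under loading cannot establish that the cells became more sensitive.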